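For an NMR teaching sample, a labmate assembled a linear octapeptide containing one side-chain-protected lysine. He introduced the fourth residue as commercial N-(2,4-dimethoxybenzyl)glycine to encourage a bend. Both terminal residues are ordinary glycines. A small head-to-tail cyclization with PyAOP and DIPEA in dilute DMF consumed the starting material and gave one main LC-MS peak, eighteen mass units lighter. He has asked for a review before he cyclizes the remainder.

His design is reasonable, and he should continue with it.

The position of a dimethoxybenzyl (Dmb) group becomes a concern when it crowds the atom under attack. In twelve-membered lysine lactams closed by phosphonate olefination, the central amide nitrogen is attached to the aldehyde's α-carbon. Dmb at that site can prevent closure, probably sterically, so it is put on the lysine ε-nitrogen instead.

In this peptide, Dmb is several residues away from either reacting end, and the activated acid belongs to an unsubstituted glycine. That crowding is absent. The lysine side chain also lies outside the ring, so moving Dmb there would sacrifice the backbone bend for no benefit.

He can finish by the normal procedure.

1. He should confirm the purity of the remaining linear peptide and remove residual acetic acid or TFA, which can interfere with coupling.
2. He should dissolve PyAOP and DIPEA in dry DMF, keeping the proportions from his small run, and add the peptide slowly to a final concentration of about 1 mM. Preserving that dilution matters most on scale-up, because it limits reaction between chains.
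3. He should stir at room temperature until LC-MS shows that the linear material is gone, then remove the solvent and coupling by-products.
4. He should check the isotope spacing as well as the apparent mass. A doubly charged cyclic dimer can appear at the same m/z as a singly charged monomer.
5. He should remove Dmb and the acid-labile side-chain groups with his usual TFA and scavenger mixture, checking for the 150 mass units lost with Dmb.
6. He should purify by reversed-phase HPLC and confirm the final material by mass and NMR.

His small run already indicates that this chain closes. There is no reason to prepare another positional isomer.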